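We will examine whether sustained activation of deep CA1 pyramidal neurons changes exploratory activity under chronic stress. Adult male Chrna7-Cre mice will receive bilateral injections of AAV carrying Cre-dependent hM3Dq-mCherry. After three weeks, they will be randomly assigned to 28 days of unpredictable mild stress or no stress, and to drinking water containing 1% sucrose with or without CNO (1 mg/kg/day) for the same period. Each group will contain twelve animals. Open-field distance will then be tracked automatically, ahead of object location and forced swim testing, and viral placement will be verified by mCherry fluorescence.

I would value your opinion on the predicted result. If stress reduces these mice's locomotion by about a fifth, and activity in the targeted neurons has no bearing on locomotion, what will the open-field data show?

CNO activates hM3Dq in the Cre-expressing neurons, and a small fraction is converted to clozapine, which can sedate mice through their own receptors. Since all the animals express hM3Dq, it is natural to ask whether the drug itself could shorten the distance travelled.

That would require much more exposure than is likely here. Even a single 1 mg/kg injection generally has little effect on mouse locomotion, and this design spreads that amount over a day's drinking. Both compounds are cleared within hours in mice, so they should not build up over 28 days. The sucrose is shared by all groups.

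I would therefore expect a main effect of stress, with no appreciable CNO effect and no interaction. Taking unstressed vehicle mice as 100%, unstressed CNO mice should also travel about 100%, and both stressed groups about 80%. With 24 animals on each side of the stress comparison, that difference should be detectable at ordinary open-field variability. CNO will neither rescue nor worsen the deficit.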